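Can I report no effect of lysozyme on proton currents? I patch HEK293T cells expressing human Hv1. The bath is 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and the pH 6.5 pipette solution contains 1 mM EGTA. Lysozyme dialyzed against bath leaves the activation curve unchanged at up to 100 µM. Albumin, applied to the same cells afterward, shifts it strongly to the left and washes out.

Yes, you can. A negative like this becomes suspect when the external solution contains EGTA or EDTA, because either can shift Hv1 activation by about −40 mV in these cells and leave an activator nothing to add. Your EGTA is only in the pipette. The outside of the channel sees no chelator, and the albumin response confirms that gating still has room to move. Report no detectable activation by lysozyme up to 100 µM under these conditions, giving the paired change in half-activation voltage, its confidence interval and your positive control.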